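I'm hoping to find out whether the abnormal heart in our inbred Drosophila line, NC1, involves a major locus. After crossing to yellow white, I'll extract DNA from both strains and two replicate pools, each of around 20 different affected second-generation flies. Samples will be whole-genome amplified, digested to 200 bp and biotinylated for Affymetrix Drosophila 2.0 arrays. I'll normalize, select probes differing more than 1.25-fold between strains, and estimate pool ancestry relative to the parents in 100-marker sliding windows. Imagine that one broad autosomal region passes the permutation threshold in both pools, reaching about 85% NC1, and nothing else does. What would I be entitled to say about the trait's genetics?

Each pool contains about 40 copies of each autosome. At an unlinked site, NC1 ancestry should be 50%, with a sampling standard deviation of roughly 8 percentage points. A value of 85% is more than four standard deviations higher, and it appears in two independent pools.

Amplification and hybridization can distort individual probes, but random errors shrink considerably over 100 markers, and consistent probe effects are largely calibrated by the similarly treated parents. A false peak would require a shared 35-point bias across one contiguous region while sparing the rest of the genome, which is unlikely. Nonlinear intensity could more plausibly shift the peak's height somewhat.

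Viability differences could also enrich NC1 alleles regardless of heart phenotype. However, even losing every yellow white homozygote would give only about 67%, so most heterozygotes would have to disappear too.

The result therefore supports at least one major-effect autosomal locus in that region, with the NC1 allele promoting the abnormality. It exceeds the roughly 67% expected for full dominance and suggests a largely recessive or dosage-dependent effect, although 85% is too approximate to settle the mode of inheritance. It does not establish a single gene or exclude modifiers, since few recombinations were sampled and loci giving 60–65% enrichment could easily be missed. Genotyping individual affected and unaffected flies would refine the interval and penetrance.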